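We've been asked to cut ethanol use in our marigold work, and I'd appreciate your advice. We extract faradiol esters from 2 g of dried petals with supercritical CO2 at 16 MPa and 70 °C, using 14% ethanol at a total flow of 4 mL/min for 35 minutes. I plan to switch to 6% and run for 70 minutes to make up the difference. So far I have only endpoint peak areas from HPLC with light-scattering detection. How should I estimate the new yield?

First find out where the 6% curve levels off. Less ethanol can lower the plateau as well as the rate, in which case doubling the time recovers little. A weaker fluid can also keep extracting and nearly catch up. Laboratories report both, so test your own petals.

1. Calibrate the detector down to low concentrations. Its nonlinear response can exaggerate yield ratios and understate late fractions.
2. Run both ethanol levels in replicate, changing collection vials at 5, 10, 20, 35, 50 and 70 minutes.
3. Plot cumulative mg/g against F = flow × time / petal mass. Your two durations correspond to 70 and 140 mL/g. Don't rescale the curves to their own endpoints, which would conceal different plateaus.
4. Fit Y = A × (1 − exp(−kF)) with separate values of A and k for each level. This matters most, because forcing a common A assumes the catching up that you need to test. Share it only if the curves meet.
5. Multiply the 6%-to-14% yield ratio at 35 minutes by the 6% run's own gain between 35 and 70 minutes. If that curve is already flat, the gain is about 1.1, so a ratio of one half would become only about 55%. If it is still climbing, use the measured gain and consider sampling longer.
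6. Re-extract the 6% residue with 14% ethanol. A fresh release of esters shows that the petals were not exhausted.
7. If yield falls short, vary ethanol, temperature and pressure together in a Box-Behnken design with replicated center points. Heat can help at high ethanol and hurt at low ethanol, so include cooler runs and higher pressures.
8. Pick settings with a high plateau and stop once the curve flattens.

Your proposal would use 16.8 mL of ethanol per run against 19.6 mL now. Stopping the 14% run at 30 minutes would save just as much, so check that option on your curves too.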